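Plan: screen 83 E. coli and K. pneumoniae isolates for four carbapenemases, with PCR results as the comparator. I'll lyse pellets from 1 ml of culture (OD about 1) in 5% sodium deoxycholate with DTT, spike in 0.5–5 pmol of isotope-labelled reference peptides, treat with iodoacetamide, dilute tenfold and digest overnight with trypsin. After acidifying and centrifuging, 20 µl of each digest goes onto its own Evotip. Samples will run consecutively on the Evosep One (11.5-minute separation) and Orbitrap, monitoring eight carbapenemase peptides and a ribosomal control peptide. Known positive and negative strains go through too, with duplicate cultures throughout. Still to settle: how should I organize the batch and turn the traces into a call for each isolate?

Run in randomized order, blind to PCR, with duplicates separated and controls interspersed. Call a carbapenemase present when its peptides co-elute with their labelled references, match their fragment ratios and exceed a cutoff set from negative strains in both cultures. Call it absent only if the references and ribosomal peptide are detected. Repeat discordant or failed samples, then compare with PCR.

Carryover could only mislead if it exceeded that cutoff. Each Evotip is a single-use trap, which removes the main reservoir, and residue from the shared column should be tiny beside real expression. The interspersed negatives already include that background, so consecutive runs need no washes between isolates.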